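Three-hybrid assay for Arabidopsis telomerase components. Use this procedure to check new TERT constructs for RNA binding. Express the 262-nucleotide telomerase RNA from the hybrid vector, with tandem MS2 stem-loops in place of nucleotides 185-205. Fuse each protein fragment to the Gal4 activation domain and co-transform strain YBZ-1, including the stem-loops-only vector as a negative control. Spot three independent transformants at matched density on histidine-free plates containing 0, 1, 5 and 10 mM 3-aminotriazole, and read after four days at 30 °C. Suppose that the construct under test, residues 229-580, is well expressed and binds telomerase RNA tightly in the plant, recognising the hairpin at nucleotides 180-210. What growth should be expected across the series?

HIS3 activation requires the protein's binding site to be present in the hybrid RNA. Here the MS2 stem-loops replace 21 of the 31 nucleotides of the recognised hairpin, so that site is destroyed. The RNA will still be tethered at the promoter, but will not recruit residues 229-580, however tightly they bind in the plant. The result will be a false negative. To test this fragment, move the tag to an end of the intact RNA and include a known interacting pair as a positive control.

With the present vector, expect growth matching the stem-loops-only control: possibly faint background at 0 mM 3-aminotriazole, and little or none at 1, 5 and 10 mM.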